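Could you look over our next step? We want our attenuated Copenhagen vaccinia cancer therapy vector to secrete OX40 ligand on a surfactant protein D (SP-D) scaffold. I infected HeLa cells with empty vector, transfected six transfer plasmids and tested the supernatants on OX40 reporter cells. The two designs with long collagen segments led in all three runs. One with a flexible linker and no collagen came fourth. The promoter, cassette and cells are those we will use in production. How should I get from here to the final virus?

Build the collagen-free linker design alongside your winner, and choose between them using supernatants from the finished viruses.

Collagen-containing SP-D fusions can lead a plasmid screen and then be poorly expressed from the viral genome, falling well behind a collagen-free design. Matching the promoter, cassette and cells does not prevent this. Supernatant activity is roughly concentration multiplied by activity per unit protein, and repeating the screen cannot tell you the concentration a recombinant will deliver.

1. Shortlist the winner and your best active collagen-free design. Check that the latter retains the N-terminal peptide and coiled coil, which support oligomerisation, with the linker between the coil and the ligand. Your runner-up is a poor backup because both collagen designs may fail together.
2. Build the viruses now, in parallel, and freeze your remaining screening supernatants.
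3. Verify the inserts by sequencing and titre the stocks.
4. Infect HeLa cells side by side, matching multiplicity of infection, medium volume and harvest time. Include empty vector and repeat on separate days.
5. Titrate the new and saved supernatants together. Score activity as the dilution factor giving a fixed, unsaturated reporter signal, and compare the ratio between designs in each setting.
6. Run a reducing immunoblot of the supernatants against a shared epitope. Weak bands indicate low yield, while normal bands with low activity suggest poor function or assembly. A non-reducing blot will reveal only those multimers held together by disulfides.
7. Select the virus with the highest reproducible activity per volume, and confirm that it replicates like the empty vector.

I would tentatively expect better expression without collagen. The evidence is limited to one fusion partner in your strain, with activity compared from HeLa cells, and the cause is unknown. These infections will show whether it holds for your ligand.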